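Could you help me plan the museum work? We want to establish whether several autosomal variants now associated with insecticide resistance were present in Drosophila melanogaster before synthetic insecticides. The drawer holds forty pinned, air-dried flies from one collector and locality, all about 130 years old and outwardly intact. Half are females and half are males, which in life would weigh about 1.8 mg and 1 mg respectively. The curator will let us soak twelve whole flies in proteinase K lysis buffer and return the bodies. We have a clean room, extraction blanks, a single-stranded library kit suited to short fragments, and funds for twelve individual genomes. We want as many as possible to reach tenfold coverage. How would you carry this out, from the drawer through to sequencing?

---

My first impulse is to take females, since nearly twice the mass ought to give more DNA. That works for fresh flies, where the DNA is intact. Here, coverage depends on how many distinct fragments remain long enough to map, so I need to ask whether living weight still predicts that.

Much of a female's extra mass is abdomen, with ovaries, yolky eggs and fat. Nurse cells do add DNA, but they sit in wet tissue beside the gut. After death, nucleases and bacteria keep working until the body dries, and a smaller fly should dry sooner. Because fragment survival falls roughly exponentially with damage, slower drying could easily erase a starting advantage of less than twofold, although labs report mixed results on whether smaller insects actually yield better libraries. An intact cuticle tells me little about that early decay.

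Could storage history matter more? It might between collections, but these flies share a collector, locality, age and drawer. Does the male's single X count against him? The targets are autosomal, so it does not. Could a male simply contain too little DNA? He started with at least hundreds of thousands of genome copies, and single-stranded libraries handle tiny inputs, so preservation worries me more than starting amount. The kit can recover very short fragments, but it cannot make them map uniquely.

I therefore favor males, with moderate confidence, since the drying argument is an inference about these specimens. Soaking cannot be undone, so I would process four males first and sequence them shallowly, projecting coverage from fly DNA content, fragment length and library complexity. Only poor projections would make me try females among the remaining eight.

In the clean room, I would soak each fly separately and gently alongside the blanks, then rinse and dry the body for return. I would purify with short-fragment retention, build indexed single-stranded libraries, and allocate reads toward tenfold unique autosomal coverage. Variant calling would discount strand-specific cytosine damage, which could mimic a resistance allele. My request to the curator will be for twelve males.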